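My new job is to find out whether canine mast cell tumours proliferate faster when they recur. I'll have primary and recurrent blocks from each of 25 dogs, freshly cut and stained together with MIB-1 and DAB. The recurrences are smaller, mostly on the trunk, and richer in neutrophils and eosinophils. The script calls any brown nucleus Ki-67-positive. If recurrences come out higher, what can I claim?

Differences between dogs would be the obvious objection, but each animal is its own control.

I'm less comfortable that the script never asks what kind of cell it has found. A label taken as exclusive will pass off other cells' behaviour as the target's. I remember the OX40-Cre mouse, intended for deleting genes in T cells, which also deletes them in the epidermis. Trouble that begins in the skin then looks like a T cell effect.

For me, the extra cells are granulocytes, and they're unevenly split between my groups in just the direction that would flatter the hypothesis. I could announce that tumours accelerate on recurrence when they have merely become inflamed. A higher score alone wouldn't separate the two.

I can't rely on granulocytes just diluting the index, because they often stain weakly and nonspecifically, raising both percentage and density. I'll measure DAB in nuclear centres and grade it, using the most inflamed recurrences to set a strong limit that leaves granulocytes out. My main comparison will be strong nuclei per mm², repeated without pairs containing a markedly inflamed tumour. That should lessen the bias, at the cost of missing paler cycling cells. Since it isn't proven to select tumour cells alone, I'll request KIT and Ki-67 double labelling before claiming faster proliferation.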